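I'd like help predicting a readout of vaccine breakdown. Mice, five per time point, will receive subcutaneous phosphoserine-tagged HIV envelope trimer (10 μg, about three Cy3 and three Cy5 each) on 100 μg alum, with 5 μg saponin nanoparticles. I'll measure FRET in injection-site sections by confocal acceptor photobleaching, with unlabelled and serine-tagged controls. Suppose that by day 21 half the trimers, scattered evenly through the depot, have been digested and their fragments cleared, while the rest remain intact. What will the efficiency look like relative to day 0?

Acceptor photobleaching measures the fractional rise in Cy3 emission after Cy5 is destroyed, so it averages over the donors still in the section. Cleared fragments contribute nothing, and each surviving trimer keeps its original dye spacing.

The complication is that trimers on alum might also transfer energy to their neighbours, in which case thinning them out would lower efficiency. That requires many dyes on different molecules to lie within about 8 nm, since the Förster radius is roughly 5 to 6 nm and transfer falls with the sixth power of distance. Your 10 μg is roughly 3 × 10^13 trimers. Allowing a rough 100 to 500 m² per gram of alum gives an average spacing of 20 to 40 nm, for a glycan-covered protein about 12 to 15 nm across. Some trimers will touch, especially where particles aggregate, but few of their dyes will be close enough. Neighbours would have to supply a substantial share of the transfer to change the prediction, which is unlikely at this loading. Loading a mixture of Cy3-only and Cy5-only trimers onto alum at the same total dose would measure that share.

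I would expect day 21 efficiency to be about the same as day 0, with at most a slight dip, while total fluorescence falls by roughly half. Efficiency would fall appreciably if cleaved, Cy3-bearing material stayed in the tissue, but in your scenario it has left. Report integrated, directly excited Cy5 signal across the depot alongside FRET, because unchanged efficiency shows that the remaining antigen is intact without showing how much was lost.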